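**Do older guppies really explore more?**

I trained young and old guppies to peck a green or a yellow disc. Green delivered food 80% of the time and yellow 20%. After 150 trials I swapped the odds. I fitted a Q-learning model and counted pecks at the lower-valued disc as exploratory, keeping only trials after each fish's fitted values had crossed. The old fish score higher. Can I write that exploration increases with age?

**Best answer**

Not yet. In those trials, the lower-valued disc is usually green, the one they spent so long pecking. Stronger habit would raise your score with no extra exploration. Waiting for the crossover doesn't help, because habit can outlast value relearning by dozens of trials.

Calculate separately how often fish choose green when green is valued lower, and yellow when yellow is, reporting both denominators. Also score the plateau before the swap, when habit and value agreed. Greater randomness should show there too. An excess confined to green afterwards suggests habit or slow relearning.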